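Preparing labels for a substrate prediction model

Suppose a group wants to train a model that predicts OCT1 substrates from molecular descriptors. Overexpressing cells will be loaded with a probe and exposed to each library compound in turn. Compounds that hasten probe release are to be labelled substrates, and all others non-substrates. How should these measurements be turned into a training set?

The negative labels could teach the model to reject real substrates, because a transported compound can slow probe release. Sumatriptan, itself a substrate, roughly doubles dobutamine retention in OCT1-overexpressing HEK293 cells, probably by inhibiting export. Other pairs need checking.

Divide the probe remaining with each compound by that remaining with buffer, and include similarly loaded empty-vector cells. Faster, transporter-dependent release supports a substrate label. Unchanged or slower release leaves the compound unresolved, and the first alternative to try is measuring its own uptake in both cell lines. Withhold every non-substrate label until that is done.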